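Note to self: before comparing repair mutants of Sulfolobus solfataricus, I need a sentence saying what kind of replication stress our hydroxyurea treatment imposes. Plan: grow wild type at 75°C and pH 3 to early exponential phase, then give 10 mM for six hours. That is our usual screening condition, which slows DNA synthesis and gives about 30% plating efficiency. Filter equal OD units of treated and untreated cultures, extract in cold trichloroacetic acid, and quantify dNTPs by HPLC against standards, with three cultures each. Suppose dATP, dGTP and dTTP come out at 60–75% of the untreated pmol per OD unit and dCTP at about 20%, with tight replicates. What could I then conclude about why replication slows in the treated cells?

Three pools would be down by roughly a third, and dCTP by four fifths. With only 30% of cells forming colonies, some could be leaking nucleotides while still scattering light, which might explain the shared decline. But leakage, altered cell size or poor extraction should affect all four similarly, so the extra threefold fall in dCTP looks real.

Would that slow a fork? That depends on how much dCTP an intact cell still holds, and pmol per OD unit doesn't tell me. If only the 30% that form colonies retain nucleotides, I should divide everything by 0.3. Then dATP, dGTP and dTTP are 2 to 2.5 times normal, and dCTP is about two thirds of normal. If nearly all cells remain intact, the decreases are real. Plating cannot distinguish these cases, because a cell can stay sealed without dividing.

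So I don't even know the direction of three of the changes. A rise would make sense if forks slowed for another reason while synthesis continued, and the class II reductase of Sulfolobus lacks hydroxyurea's usual target. Which pools rise under replication stress varies between systems, so I have to measure that here.

I would quantify the four NTPs in the same extracts and count membrane-intact cells, expressing dNTPs per intact cell and using summed NTPs as the denominator only if they track that count.

For now I would write, "Hydroxyurea slows DNA synthesis and reduces viability by an unresolved mechanism; lower dNTPs per OD unit may largely reflect dead cells." I am confident these numbers establish neither precursor starvation nor reductase inhibition.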